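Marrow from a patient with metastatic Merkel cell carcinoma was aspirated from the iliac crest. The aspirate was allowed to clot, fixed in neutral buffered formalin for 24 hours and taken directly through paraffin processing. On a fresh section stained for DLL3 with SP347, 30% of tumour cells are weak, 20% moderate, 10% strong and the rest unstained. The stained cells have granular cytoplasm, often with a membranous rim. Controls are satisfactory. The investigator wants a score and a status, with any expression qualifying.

Start from how the colour arises. The antibody binds, the detection system deposits chromogen, and a reader grades each cell. What the reader sees is therefore the true expression, minus any signal lost in processing, plus any staining that processing creates.

If only loss were possible, every surviving signal would prove expression. That inference fails after 24–48 hours in formic/hydrochloric acid, which can both weaken real SP347 staining and give negative cells stained membranes. Membranous-only staining then fits either a positive or a negative tumour and must be called indeterminate.

Both acid effects require acid exposure. This clot went from formalin to paraffin without decalcification, so both drop out. Its granular cytoplasmic pattern is typical of DLL3, and accompanying rims occur in routinely processed tumours.

The ordinary calculation follows. Weight each intensity by its grade and sum across the cells:

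H-score = 1 × percent weak + 2 × percent moderate + 3 × percent strong.

Here that gives 30 + 40 + 30 = 100 out of 300. Report the specimen as DLL3-positive, with cytoplasmic and membranous staining.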